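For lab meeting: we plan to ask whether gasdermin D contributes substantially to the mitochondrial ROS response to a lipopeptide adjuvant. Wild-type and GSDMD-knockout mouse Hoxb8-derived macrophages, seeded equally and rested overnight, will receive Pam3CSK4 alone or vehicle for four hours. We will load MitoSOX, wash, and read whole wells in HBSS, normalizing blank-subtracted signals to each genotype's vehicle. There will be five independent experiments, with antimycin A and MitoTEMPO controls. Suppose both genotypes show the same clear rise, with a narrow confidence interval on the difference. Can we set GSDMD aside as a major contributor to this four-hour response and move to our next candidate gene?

Your null would mislead if the assay erased a real difference between genotypes, and the most obvious route is through GSDMD itself. Pores in wild-type cells could alter dye entry and retention, while pyroptotic cells could be lost in the wash, pulling a larger wild-type signal down to the knockout level. That needs appreciable GSDMD cleavage, though. In mouse macrophages, four hours of Pam3CSK4 alone primes the inflammasome without supplying an activating signal, so widespread pores and lysis are unlikely. Equal seeding and a short treatment also leave little room for cell numbers to diverge between treated and vehicle wells.

Once inside, MitoSOX accumulates according to membrane potential, and its oxidized products can brighten on nuclear DNA, which a whole-well reading cannot distinguish from mitochondrial signal. Provided MitoTEMPO suppresses the rise, you have reasonable support for mitochondrial oxidants as its source. A larger signal with antimycin A would likewise show that the genotypes are not matching because the dye or reader has saturated.

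Dividing by each genotype's vehicle removes any baseline difference, but you are asking about the induced response, and the unnormalized values will already be in hand. For these effects to hide a major contribution, they would have to cancel it almost exactly across five experiments, which is hard to credit with a clear rise and a narrow interval. Compensation in the knockout is possible in principle, but nothing here points to it, and the result is what one would expect of largely uncleaved GSDMD.

With the controls behaving, you run little risk of overlooking a major contributor. Set GSDMD aside for this four-hour response to Pam3CSK4 alone and move to your next candidate.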